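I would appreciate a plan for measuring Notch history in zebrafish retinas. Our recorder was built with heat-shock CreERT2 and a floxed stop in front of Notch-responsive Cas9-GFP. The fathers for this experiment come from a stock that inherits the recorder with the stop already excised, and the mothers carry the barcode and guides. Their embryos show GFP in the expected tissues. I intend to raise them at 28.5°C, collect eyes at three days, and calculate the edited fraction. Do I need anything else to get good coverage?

Your plan is sound as it stands. Coverage becomes a problem when heat-shock CreERT2 has to remove the stop cell by cell. Each shock then seems to unlock only a few cells, and high editing takes an early shock plus 16 short thermocycler pulses in 4-hydroxytamoxifen. Your embryos inherit the excised allele, so every cell of a carrier is already unlocked. Heat and drug would have nothing left to remove.

Raise the clutch at 28.5°C and select GFP-positive barcode carriers. Keep barcode-carrying siblings that lack Cas9 as your unedited control. At three days, dissect the eyes, isolate the retinas, and amplify and sequence the barcodes from each fish separately. Divide edited barcodes by all mapped barcodes. Save the short products during purification and give the unmappable fraction alongside your result.

To confirm that the edits depend on Notch, examine a tissue where the promoter is largely silent, or keep some siblings under sustained pathway inhibition. Interpret the result as cumulative activity up to collection, because this allele can record as soon as its promoter becomes active.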